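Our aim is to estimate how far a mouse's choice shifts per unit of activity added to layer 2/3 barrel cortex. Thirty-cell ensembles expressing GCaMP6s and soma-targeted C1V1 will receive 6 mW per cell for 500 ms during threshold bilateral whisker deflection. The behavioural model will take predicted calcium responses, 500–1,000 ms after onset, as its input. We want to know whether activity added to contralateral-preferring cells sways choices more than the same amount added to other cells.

Added activity will be estimated by tuning class. On average, contralateral-preferring targets gain their entire light response on top of their whisker response, but untuned and ipsilateral-preferring targets gain about 0.1 ΔF/F less than their light response. A shared correction would understate the first group's added activity and so inflate its apparent influence per unit.

**Classification.** Light-activated targets will be labelled individually from unilateral trials (rank-sum test, p < 0.05), since we expect about two-thirds to be untuned however the ensembles are chosen.

**Calibration.** A few pilot sessions, at 6 mW and a reduced power, will randomly interleave light, bilateral, combined and blank trials at 15% each, with 40% unilateral. The class means for light (P), bilateral deflection (S) and their combination (C) give the deficit D = P + S − C. We will check that D is near zero only in well-driven targets, and whether it varies with P.

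**Model inputs.** Untargeted whisker-responsive cells will be entered at about four-fifths of their whisker-only response, and lower near many activated targets. Given a consistent pilot, our first model will set added activity to P for well-driven contralateral-preferring targets and P − D for the others.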